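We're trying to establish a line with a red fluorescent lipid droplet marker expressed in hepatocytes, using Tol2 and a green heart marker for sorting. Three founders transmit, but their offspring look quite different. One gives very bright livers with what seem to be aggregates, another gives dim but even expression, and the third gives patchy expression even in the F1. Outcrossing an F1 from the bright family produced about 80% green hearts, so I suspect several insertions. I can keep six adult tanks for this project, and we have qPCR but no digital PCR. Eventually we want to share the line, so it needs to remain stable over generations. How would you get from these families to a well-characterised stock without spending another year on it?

I'd build the line from the dim, even family, provided you can resolve droplets at your normal imaging settings. Low expression is usually an advantage, because overexpressed droplet proteins can cluster droplets and alter lipid storage. Drop the patchy family, since patchiness in F1 suggests variegation that is likely to persist. Keep the bright family as a backup: 80% suggests two or three unlinked insertions, and one alone may look fine.

Outcross several dim F1 adults individually to wild type now, and count 150 to 200 embryos each. Choose parents giving about 50% green hearts, with uniform livers in all carriers. Give three tanks to F2 families from separate dim F1s, one to the dimmest aggregate-free offspring of the bright family, and one to the current F1s, leaving one free for F3. Raised at low density, the F2 should breed in about three months.

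A 50% ratio indicates one locus but can hide linked or tandem copies. Run qPCR for the fluorophore on fin DNA against a single-copy gene, ideally with a known single-copy calibrator. It should distinguish one copy from two, though higher counts are less reliable. While the F2 grow, map the insertion by inverse or linker-mediated PCR and design a junction genotyping assay. Also check that the marker labels droplets stained with a green neutral lipid dye, and that carriers have no more liver fat than their siblings.

Found the stock from one mapped, single-insertion F2, and confirm 50% transmission and unchanged expression in F3 larvae. That gets you evidence of stability in about four months and adults to share in about seven. If the dim line is too faint and the bright one still aggregates at single copy, suspect the fusion and reinject with a strictly monomeric fluorophore.

Check livers every generation, because the heart marker can stay on while the liver cassette silences, and freeze sperm as soon as you have validated males.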